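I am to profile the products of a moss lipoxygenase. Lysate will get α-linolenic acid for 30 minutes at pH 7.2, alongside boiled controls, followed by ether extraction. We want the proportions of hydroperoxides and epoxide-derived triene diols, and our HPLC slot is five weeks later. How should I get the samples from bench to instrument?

Air oxidation is the obvious worry, but the boiled controls should reveal that background.

What they won't cover is five weeks of waiting for anything reactive that the enzyme makes. Collecting a sample doesn't stop it changing, and early forms give way to later ones. Neutrophils in cattle blood start dying within hours even when refrigerated, so a late count partly measures the delay.

My perishable item would be the epoxide. Leukotriene A4 hydrolyses in seconds, yet the related 15,16-epoxytriene from α-linolenic acid apparently survives a half-hour neutral incubation and ether extraction in part. Stored in methanol, it slowly becomes a 1:1 pair of 9-methoxy-16-hydroxy acids. If moss behaves likewise, I would undercount epoxide and credit the enzyme with two artifacts.

I'll dry the extracts, evaporate without heat and store them in 1 mL of dry acetonitrile at −80°C under argon. That precaution is untested, so I'll beg one same-day run for comparison, and keep a methanol aliquot to see whether the pair grows only there.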